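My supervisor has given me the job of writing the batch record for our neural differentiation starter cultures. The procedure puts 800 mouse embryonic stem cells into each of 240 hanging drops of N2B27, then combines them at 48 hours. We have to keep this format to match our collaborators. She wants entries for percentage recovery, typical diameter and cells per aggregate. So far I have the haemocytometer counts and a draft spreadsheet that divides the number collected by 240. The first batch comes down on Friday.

The denominator bothers me. Dividing by 240 treats each drop as one aggregate. That would be reasonable with serum and LIF, or with N2B27 in round-bottomed wells, but our combination of medium and vessel generally gives multiple aggregates of uneven size. We could lose most of them and still record excellent recovery.

The essential measurement therefore has to happen before anything is combined. On Friday I'll photograph about ten drops while they are intact, count the aggregates in each and call the average k. What is known about this is scant and qualitative, and the responsible medium component is unidentified, so I won't guess k or try to fix it with a supplement.

Recovery becomes the number collected divided by 240 × k. For planning, yield is 240 × k × the fraction I expect to recover. Supposing k were four and I recovered three quarters, I would have 720 aggregates.

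The cell entry should read "average starting cells, at most 800/k", since some cells may never join an aggregate. With k at four, that is 200 or fewer. Diameter goes as k^(-1/3) for equal spheres, making them about 63% as wide as a lone aggregate. Ours will be unequal, so this only helps me anticipate the scale.

I'll let the photographs determine the magnification, the number of fields and the boundary between debris and aggregates. Dismissing small aggregates as satellites would make the batch look larger and more consistent than it is. The record needs room for individual drop counts and a full diameter histogram.

Finally, I'll compare the pooled count with the planned yield. A big deficit means checking for material left on the lids, fusion in the dish or a size threshold set too high. A total near 240 would not excuse me from that check. If the collaborators ever require uniform sizes, I'll propose non-adherent, round-bottomed plates.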